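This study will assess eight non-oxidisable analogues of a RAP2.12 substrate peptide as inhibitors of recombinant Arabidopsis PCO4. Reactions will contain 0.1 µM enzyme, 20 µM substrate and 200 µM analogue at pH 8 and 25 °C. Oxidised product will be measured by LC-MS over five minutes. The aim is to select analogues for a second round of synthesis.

The primary analysis will use reactions in which enzyme meets analogue and substrate simultaneously. Preincubation with such mimics can accelerate PCO4 several-fold, making an inhibitor appear to activate it, and a matched vehicle control cannot correct this because it never encounters the mimic.

We will calculate R = analogue rate / vehicle rate from linear slopes. Analogues with R below one by more than control scatter will advance to dose-response in the same addition order. A six-minute preincubation will be analysed separately with its own controls, and a higher R there will suggest priming.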